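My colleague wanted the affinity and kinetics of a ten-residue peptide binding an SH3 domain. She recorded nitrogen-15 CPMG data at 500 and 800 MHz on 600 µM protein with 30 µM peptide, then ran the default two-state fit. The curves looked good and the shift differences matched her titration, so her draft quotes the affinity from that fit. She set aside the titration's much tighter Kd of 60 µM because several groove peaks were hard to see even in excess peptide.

The draft should not use that affinity yet. Groove peaks that stay weak beyond residual free-bound broadening suggest interconverting bound conformations and a high bound R2. The default fit makes both R2 values equal and lowers the bound fraction instead, without spoiling the shifts. At her concentrations, roughly halving that fraction inflates Kd about tenfold.

She should confirm the titration Kd using well-resolved, fast-exchanging peaks, then fix pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. With P = 600, L = 30 and Kd = 60 µM, pB is 0.045.

She should then refit both fields using the Bloch-McConnell equations, with free and bound R2 floating per residue and field, a global kex, and one |Δω| per residue. The rates follow as koff = (1 − pB)kex and kon = koff/Kd, with ranges obtained by varying Kd and the concentrations.

How often this bias occurs is not well established, so she should check that the fit is no worse, the shifts still agree, and large bound R2 values fall in the groove. The revision should give koff from both models.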